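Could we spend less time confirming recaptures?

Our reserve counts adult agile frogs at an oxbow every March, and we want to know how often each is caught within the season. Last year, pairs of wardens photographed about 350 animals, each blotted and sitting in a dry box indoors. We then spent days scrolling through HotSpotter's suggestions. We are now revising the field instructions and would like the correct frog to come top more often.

Best answer: Add water to the box and standardise the pose. A blotted frog still carries little shadows from its muscles and skin bumps, which compete with the true pattern during matching. Underwater, these mostly vanish, as do the highlights. You need the pose too, because sitting conceals the leg bands and swimming rearranges them.

Tell wardens to rinse each animal separately and use an unmarked box with just enough clean, amphibian-safe water to cover it. One warden holds both ankles, immerses the frog briefly and draws its legs softly back, keeping some bend, avoiding twists and leaving the bands visible. The other photographs the whole animal perpendicular to its back, with calm water, no direct light and no flash. Select both body and legs in HotSpotter.

The gain is chiefly in first-place matches, which is what you want. If you always inspect ten candidates, dry frogs held in that pose do about as well. The method has had little testing across sites, so see where verified recaptures rank before shortening your review.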